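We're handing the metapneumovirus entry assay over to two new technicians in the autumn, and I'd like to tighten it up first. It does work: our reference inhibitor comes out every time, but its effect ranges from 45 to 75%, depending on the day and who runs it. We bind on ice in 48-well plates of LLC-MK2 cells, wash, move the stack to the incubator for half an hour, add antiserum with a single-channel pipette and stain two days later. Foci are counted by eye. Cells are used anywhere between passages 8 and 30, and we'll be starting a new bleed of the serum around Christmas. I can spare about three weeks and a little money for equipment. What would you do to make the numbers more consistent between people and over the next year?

I'd fix warming and timing first, since stacks warm unevenly and single-channel pipetting staggers the stop. Buy aluminum plate blocks and an adjustable-spacing multichannel. Start entry with 37°C medium, keep plates unstacked on prewarmed blocks, and stagger them so each gets exactly the same interval.

Metapneumovirus can escape antiserum within minutes, so half an hour may let inhibited virus catch up. Sample untreated wells at 0, 5, 10, 20, 30 and 60 minutes, and warm to about half-escape.

Freeze a low-passage cell bank and single-use virus and inhibitor aliquots. Fix the seeding density and use a ten-passage window. Reserve old serum for comparison with the new bleed, choosing a dilution that blocks at least 95% of cold-bound virus. Repeat the time course then, since escape timing can shift with the serum.

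Aim for 50 to 100 foci per control well, counted blind in triplicate against example photographs.

Spend one week on setup and two on repeat runs with different operators. Use those to set provisional limits for the reference inhibitor, then have each technician pass three runs.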